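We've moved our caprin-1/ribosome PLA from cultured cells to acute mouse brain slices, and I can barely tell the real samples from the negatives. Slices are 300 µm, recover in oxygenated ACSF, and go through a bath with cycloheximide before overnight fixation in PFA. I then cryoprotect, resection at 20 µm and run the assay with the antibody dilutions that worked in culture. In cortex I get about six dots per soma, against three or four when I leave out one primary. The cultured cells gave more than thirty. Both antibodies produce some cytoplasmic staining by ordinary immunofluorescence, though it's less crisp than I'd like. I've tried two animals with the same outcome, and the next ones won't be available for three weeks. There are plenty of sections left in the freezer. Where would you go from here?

My best bet is that overnight PFA has masked the epitopes, which you can test on your frozen sections. PLA needs both antibodies bound at the same spot, so mediocre staining with each can leave almost no signal. The next suspects are culture dilutions being too weak for tissue and poor reagent penetration.

Start with ordinary immunofluorescence on adjacent sections. Compare no retrieval, 10 mM citrate at pH 6, and Tris-EDTA at pH 9, heating for 20 minutes at 80 to 90 °C on well-dried, charged slides. Permeabilise with 0.3% Triton for 30 minutes, and try each primary overnight at 4 °C at the current concentration and at two and four times that. Take the condition giving the crispest staining with both antibodies into PLA, alongside each single-primary control and some cultured cells to check the reagents. If dots appear only at the section surface in a z-stack, permeabilise longer.

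Check the background too. Dots visible in several channels or in an unstained section are probably lipofuscin, and far-red detection helps. If either primary is mouse, the probe can also bind endogenous IgG, so try a mouse-on-mouse block and confirm that a no-primary control is clean.

If staining sharpens but PLA stays flat, run a positive pair, such as antibodies against two neighbouring ribosomal proteins. A strong signal there would point to caprin-1 detection or the slices themselves, since cutting and recovery disturb translation and a long cycloheximide bath can redistribute ribosome partners. Use sections from the middle of the slice, as the outer 50 µm or so is damaged.

For the next animals, compare one to two hours in 4% PFA with overnight fixation, each with no cycloheximide or a brief pulse. Meanwhile, borrow some perfusion-fixed brain if you can, to separate slice effects from tissue effects. Judge success by separation from the negatives, because a sectioned soma may never match a whole cultured cell.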